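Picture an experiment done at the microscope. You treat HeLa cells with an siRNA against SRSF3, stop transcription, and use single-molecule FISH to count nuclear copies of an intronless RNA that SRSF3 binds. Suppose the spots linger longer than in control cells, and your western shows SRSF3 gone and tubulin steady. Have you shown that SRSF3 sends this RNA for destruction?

Not yet, because you have removed more than SRSF3. In HeLa cells, this knockdown also lowers RBM7, ZCCHC8 and MTR4, which form NEXT, an adaptor that delivers RNA to the nuclear exosome. Even an RNA that SRSF3 binds could linger simply because the decay machinery is in short supply, and the spots would look the same. So put those three proteins on your western. If they have fallen, say that the effect may be direct or indirect, and keep both explanations until an experiment with NEXT intact tells them apart.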